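In starved, refed NIH 3T3 fibroblasts lysed in 1% digitonin, two hours of 40 nM everolimus lowers Rictor as well as Raptor in mTOR co-immunoprecipitation (co-IP), compared with refed cells without drug, while sparing phospho-AKT S473. If you assume that rapalogs leave mTORC2 alone and use Rictor as an unchanging control, you will understate Raptor loss or mistake a good IP for a failed one.

In this system, complex recovery and kinase output diverge in both directions. RapaLink-1 at 10 nM behaves like everolimus. The ATP-competitive inhibitors Torin-1 (40 nM) and sapanisertib (125 nM) suppress phospho-AKT, yet Torin-1 lowers recovery only weakly and sapanisertib leaves it unchanged. For signaling, the usual expectation is still right: brief everolimus inhibits S6K and S6 phosphorylation and spares AKT S473.

Loss of mTOR kinase activity alone does not explain the drop. One possible cause is physical disruption by drug-bound FKBP12. Alternatively, the complexes may stay intact in cells but become harder to recover after lysis. The drop is not unique to FKBP12-recruiting drugs, since the AKT inhibitor AZD5363 also lowers Rictor recovery.

One workable schedule is to starve cells for 12 hours, with drug present for the last hour and throughout one hour of refeeding. Include starved, refed vehicle and refed drug groups. Refeeding itself raises mTOR-Rictor recovery by about 30% at one hour, so the starved group helps distinguish a blocked rise from a fall below baseline.

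Blot IPs and inputs for mTOR, Raptor and Rictor, and the same inputs for phospho-S6 and phospho-AKT S473. Calculate relative recovery as (partner / precipitated mTOR) with drug, divided by the same ratio with vehicle. If precipitated mTOR falls in proportion to its partners, check capture and extraction.

Under the 3T3 conditions above, expect less of both partners with everolimus than in the refed vehicle group. For other cells, buffers, doses or schedules, the drop is not established, but normalize to mTOR anyway because it costs little. If your conclusion there depends on Rictor staying bound, compare drug with vehicle in about four matched pairs, since a single Western can miss a small drop.

Report lower Rictor with preserved phospho-AKT as reduced recoverable association, and judge signaling from the phospho-blots. Above all, treat Rictor as a partner that can change, and normalize both Rictor and Raptor to precipitated mTOR.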